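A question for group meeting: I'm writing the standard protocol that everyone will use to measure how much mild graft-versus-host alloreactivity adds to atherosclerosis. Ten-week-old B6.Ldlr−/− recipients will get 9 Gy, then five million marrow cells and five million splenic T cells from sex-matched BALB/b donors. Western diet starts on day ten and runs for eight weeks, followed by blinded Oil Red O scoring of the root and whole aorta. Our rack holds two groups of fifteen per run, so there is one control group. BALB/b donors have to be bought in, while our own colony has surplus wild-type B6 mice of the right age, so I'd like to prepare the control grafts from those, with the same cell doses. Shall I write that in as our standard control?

A syngeneic B6 graft matches the irradiation, cell doses and diet without causing alloreactivity, so it looks attractive. Let's see what the cells become once we inject them.

Both strains are H-2b, so the BALB/b T cells respond to minor antigens, as we intend, and sex matching avoids an added male antigen mismatch. Both grafts also bring normal LDL receptors, so that does not separate the groups.

The marrow, however, stays. After 9 Gy it rebuilds most of the blood system, and over eight weeks of diet its monocytes enter the artery wall and become the foam cells we stain. One group would therefore build plaques from BALB/b macrophages and the other from B6 macrophages. These backgrounds differ in macrophage behavior, T cell polarization and susceptibility to atherosclerosis, with BALB mice being more resistant. We cannot say how much of that would transfer with the marrow, as other labs' results are mixed, but it could mask or distort the effect of mild alloreactivity. Neither blinding nor repeated runs would separate the two.

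With only one control, we need to hold the marrow constant and remove what drives the disease, which is the mature donor T cells. Omitting them can slow T cell recovery and allow more host cells to persist, but that is a smaller and measurable difference. Marrow itself carries some mature T cells, which could cause low-grade disease in our controls unless removed. The extra cost should be modest, since donors bought for their spleens also supply marrow.

So we should not write in the B6 control, and I am confident of that. We will give both groups five million BALB/b marrow cells from the same T cell depleted preparation, and add the five million splenic T cells only to the experimental group. In the first run, we should confirm comparable donor chimerism in the two groups.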